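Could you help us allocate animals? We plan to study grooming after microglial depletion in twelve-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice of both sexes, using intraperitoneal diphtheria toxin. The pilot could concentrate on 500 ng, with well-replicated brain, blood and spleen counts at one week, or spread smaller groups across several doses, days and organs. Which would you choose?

Your toxin travels everywhere, while your markers earned their name in the brain. A marker often turns out to be shared once somebody examines new material. For instance, rat fat stromal cells already carry several supposed identifiers of myelin-forming cells, so attempts to convert them look more successful than they are.

Your extra cells are lung interstitial macrophages, which keep expressing both genes as adults. They are lost at about one tenth of the dose shown to reduce microglia. The concentrated pilot would miss them, leaving you to attribute any grooming change to microglia alone.

Take the broader design. Pick organs by screening both genes across the body, and always take lung. Give 0, 50, 150 or 500 ng, include toxin-treated littermates without the receptor, and sample on days 1, 3 and 7, because the low-dose loss heals within a week. Gate out alveolar macrophages before counting the interstitial ones, or their numbers may conceal the depletion.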